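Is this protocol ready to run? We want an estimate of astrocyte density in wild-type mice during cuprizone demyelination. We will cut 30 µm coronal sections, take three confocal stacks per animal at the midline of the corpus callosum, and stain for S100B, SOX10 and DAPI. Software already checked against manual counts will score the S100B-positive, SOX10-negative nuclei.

**Best answer:** The familiar complaint is that S100B also stains some oligodendroglia, and your SOX10 channel deals with that.

A subtler question arises whenever a whole class is counted by a single badge, because any members not wearing it vanish from the total. For this to matter, a sizeable share of the sampled population must lack the badge. That does happen in the lateral corpus callosum, where S100B can leave out something like a third of GFAP-positive cells, and GFAP is the better choice during demyelination.

Your stacks, however, come from the demyelinating midline, where nearly all GFAP-positive cells also express S100B. The marker suits your subregion and condition, so you can take advantage of its easily segmented nuclear signal. Run the protocol as written, divide the counts by the sampled volume, average the three stacks for each mouse, and report the midline density of S100B-positive astrocytes.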